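An embryologist would naturally assume that a fading RNA stain means a gene is switching off. In a tadpole's tail, however, amputation opens the notochord, a poorly permeable rod, and healing seals it again. Staining can weaken simply because the probe no longer gets in.

An immunologist might likewise conclude that cultured T cells are losing the receptor TIM-3 when antibody labelling falls. The older cells actually contain more, but keep much of it inside. In both cases, a reagent acts only on the share of its target that it can reach.

**Exercise**

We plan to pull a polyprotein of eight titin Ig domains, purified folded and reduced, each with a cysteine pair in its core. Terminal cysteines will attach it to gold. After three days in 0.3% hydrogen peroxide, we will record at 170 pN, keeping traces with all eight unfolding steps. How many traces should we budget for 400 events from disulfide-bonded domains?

**Solution**

Dividing 400 by eight assumes that something added to the solution converts every enclosed target. Enclosed targets tend to escape treatment, however reactive they would be in the open. Here the fold probably shuts out peroxide as healed tissue shuts out a probe. Most domains will stay reduced, and fifty traces will leave you far short.

The embryologist can cut sections, but you need an intact fold, so the remedy comes from protein chemistry. Incubate the protein overnight with 1 mM CuCl₂ and 0.3% peroxide, free of reductants and chelators, comparing 4 °C with room temperature. This oxidizes most buried pairs. Then give 20 mM TCEP for 30–60 minutes on ice, which frees the attachment thiols while sparing buried bonds, and run size exclusion.

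In a pilot, measure the fraction of unfolding steps that are shortened, and divide fifty by it. If the copper-treated batch is 80% oxidized, budget 63 traces.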